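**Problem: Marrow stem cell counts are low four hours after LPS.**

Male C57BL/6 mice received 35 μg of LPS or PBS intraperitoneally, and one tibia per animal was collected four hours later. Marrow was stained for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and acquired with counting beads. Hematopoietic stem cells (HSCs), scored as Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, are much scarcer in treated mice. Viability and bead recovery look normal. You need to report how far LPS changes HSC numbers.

**Likely cause:** HSCs turn down CD201 within hours of LPS and slip out of your gate. Numbers defined with Sca-1 generally remain stable this early.

**Fix:** Reanalyze the existing files without requiring CD201.

1. Apply one template to all mice: live singlets, Lin⁻, c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺.
2. Compute HSCs per tibia as (HSC events ÷ bead events) × beads added ÷ fraction of the tibia's marrow stained.
3. Inside that population, report CD201 intensity, percent positive and both subset counts separately. Use a fluorescence-minus-one tube for the cutoff.

**Confirm:** If CD201⁻ cells gain what CD201⁺ cells lose, the apparent depletion points to a marker change. Overlay the groups' Sca-1 and c-Kit histograms as well. If they move and the total changes, compare counts with and without Sca-1 to look for intruding progenitors. Expect CD201⁺ cells to return by about 24 hours.

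**Limits:** Support for this gate is narrow. Pilot a time course before changing the dose, strain, timing or stimulus, since Sca-1 induction can inflate counts. Only transplantation measures functional HSCs.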